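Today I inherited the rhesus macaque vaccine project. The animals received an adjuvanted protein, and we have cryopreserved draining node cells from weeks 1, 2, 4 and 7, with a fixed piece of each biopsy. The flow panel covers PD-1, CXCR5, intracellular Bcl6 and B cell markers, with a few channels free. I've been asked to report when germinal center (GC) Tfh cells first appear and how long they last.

The natural first move is to count Bcl6-positive PD-1^hi CXCR5^hi cells and report the first week they show up. I could get too early a date that way. In mouse influenza, that gate fills before GCs exist, with cells whose Bcl6 is only intermediate. Much higher expression follows with differentiation that needs B cells. Results are mixed among labs, and macaques may differ, so I need to test this on a few spare vials.

First, I'll establish GC status for every biopsy by counting GC B cells and imaging follicles. GL7 is the mouse convention, so here I'll look for Bcl6+ Ki-67+ IgD-negative areas.

Second, I'll fix CXCR5-negative, intermediate and high gates across all weeks. CD95 will replace mouse CD44 for finding experienced CD4 cells. I'll restrict to antigen-specific cells where possible, since these animals may have unrelated GCs.

Third, I'll record Bcl6 mean fluorescence intensity (MFI), including naive cells from each tube. Percent positive would erase the very difference I need.

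Fourth, I'll work out (high MFI − naive MFI) / (intermediate MFI − naive MFI), listing raw MFIs alongside in case the denominator drifts. If the pattern transfers, I'll see about 1 before GCs and much more at their height.

Fifth comes the call that decides my answer. I'll write GC-Tfh only where GCs are present and Bcl6 stands clearly above intermediate, then see whether those frequencies track GC B cells. A late fall in Bcl6 could reflect waning GCs.

Finally, after expansion settles, I'll split intermediate cells by Tigit and IL-7Rα. In mice, Tigit alone suggests a GC-Tfh leaning and IL-7Rα alone suggests memory, although nearly all early responders express Tigit. I'll check whether Bcl6 steps upward from Tigit-negative through Tigit+ to GC-Tfh.

My dates will follow these animals' own GC kinetics and describe populations, since biopsies cannot trace individual cells' fates.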